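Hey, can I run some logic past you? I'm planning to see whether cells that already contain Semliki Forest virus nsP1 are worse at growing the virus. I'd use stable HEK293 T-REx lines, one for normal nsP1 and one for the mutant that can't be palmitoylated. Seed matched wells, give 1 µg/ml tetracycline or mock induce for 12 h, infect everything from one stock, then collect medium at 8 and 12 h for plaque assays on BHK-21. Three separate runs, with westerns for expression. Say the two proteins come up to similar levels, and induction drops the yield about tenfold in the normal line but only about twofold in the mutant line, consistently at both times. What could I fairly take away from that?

In T-REx cells, tetracycline releases the repressor, so each line serves as its own control, and baseline differences in how well the lines grow virus largely cancel. nsP1 caps viral RNA and anchors the replication complex to membranes, with palmitoylation tightening that attachment.

Tetracycline itself, or the burden of making an extra protein, could cost some yield. But both lines get the same dose and make similar amounts of protein, so that could explain the shared twofold at most, and it wouldn't explain the remaining fivefold gap.

So yes, you could fairly say that pre-existing nsP1 reduces production of infectious SFV in these cells, and that the full effect depends on an intact palmitoylation site. Matched expression means the mutant isn't weaker simply because there's less of it, and agreement at both times across three runs makes the difference convincing. I'd describe the mutant as much less inhibitory, without reading much into its twofold drop. Tight membrane binding is a sensible explanation, though yields alone won't tell you which step of infection is affected.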